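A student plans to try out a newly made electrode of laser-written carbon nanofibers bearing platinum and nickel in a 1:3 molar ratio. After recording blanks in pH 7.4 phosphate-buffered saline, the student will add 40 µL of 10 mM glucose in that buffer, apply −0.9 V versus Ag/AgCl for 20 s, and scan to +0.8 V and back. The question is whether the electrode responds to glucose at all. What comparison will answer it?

The answer here is a yes or no, available from the first glucose scan. Write the current in glucose scan n as I(n) = B + f(n)G, where B is background, G is the initial glucose response and f(n) is the fraction remaining. We assume that the blank represents B.

With reuse, f falls, which is why serial measurements include 60 s at −0.2 V after each scan. But f(1) = 1 by definition, so I(1) − B = G, untouched by later decline. Run without a hold, and call the electrode responsive if that difference clearly exceeds the variation among blanks.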